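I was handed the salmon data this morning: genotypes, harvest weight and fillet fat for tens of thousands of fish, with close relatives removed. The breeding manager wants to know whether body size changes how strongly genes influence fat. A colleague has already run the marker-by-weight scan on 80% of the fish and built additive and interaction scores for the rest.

My instinct is to multiply the interaction score by weight. But weight is heritable too. If fat modifies its genetics, that product smuggles fat into my predictors, and robust errors won't undo the bias.

So I'll scan weight additively in the discovery fish and make sure the resulting score predicts weight in the others. There, with everything standardized, I'll test the product in:

fat ~ additive score + measured weight + interaction score + interaction score×weight score + covariates

Afterwards I'll exchange the traits, rescan and test again, correcting for two tests. A null either way tells me little unless power was decent.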